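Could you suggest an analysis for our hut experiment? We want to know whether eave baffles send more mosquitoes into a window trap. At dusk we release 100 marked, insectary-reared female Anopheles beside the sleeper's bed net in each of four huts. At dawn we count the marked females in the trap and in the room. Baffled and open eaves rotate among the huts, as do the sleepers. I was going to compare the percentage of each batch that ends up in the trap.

A trap percentage can move through either its numerator or its denominator. With wild mosquitoes, baffles may hinder entry and lower the room count, so the trap's share can climb while its catch stays flat. Your females start inside the hut in known numbers, so entry plays no part and your comparison is sound.

1. For each hut-night, divide the marked trap count by the 100 released.
2. Fit a binomial model of trapped versus not trapped, with eave type, hut, sleeper and night as terms, allowing for extra variation between batches.
3. Report both percentages and their difference with a confidence interval. Show the trap, room and unrecovered counts alongside them.

A clearly higher percentage with baffles means that the trap caught more mosquitoes, and you can say so directly. The finding will apply to females already indoors.

Laboratories have had mixed results with baffles, so an effect seen elsewhere may not appear in your huts. Check that yours is consistent across huts and batches.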